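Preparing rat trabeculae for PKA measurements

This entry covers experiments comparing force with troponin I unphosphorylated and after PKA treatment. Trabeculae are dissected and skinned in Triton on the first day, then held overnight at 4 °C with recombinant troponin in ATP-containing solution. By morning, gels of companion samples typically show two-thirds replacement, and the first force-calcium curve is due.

Exchanged muscle is usually assumed to be essentially unphosphorylated, yet it can carry nearly one phosphate per troponin I, probably partly through retained kinases.

1. After exchange, wash three times in rigor buffer to remove ATP.
2. Wash three times without EGTA, adding 1 mM MnCl₂, because the enzyme needs manganese.
3. Add 3,000 units/mL lambda phosphatase for one hour at room temperature to dephosphorylate native and incoming protein.
4. Give three ten-minute relaxing washes and record promptly to limit rephosphorylation.
5. Confirm under 0.1 mol Pi/mol by Phos-tag, since supporting evidence is sparse.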